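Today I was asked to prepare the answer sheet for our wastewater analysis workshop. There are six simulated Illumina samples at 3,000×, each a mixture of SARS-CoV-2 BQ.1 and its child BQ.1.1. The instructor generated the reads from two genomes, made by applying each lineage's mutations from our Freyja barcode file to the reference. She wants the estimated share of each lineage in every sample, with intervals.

A parent and child make me pause. In real sewage, genomes have acquired mutations beyond their lineage's root, sometimes ones a neighbor also carries. A barcode fit can then misassign abundance however deep the run is, and I would fit haplotypes from the full tree with WEPP before summing them.

These reads, though, came from the barcodes themselves. Each source genome matches its reference exactly, so there is no extra diversity to misassign. Searching a tree would gain me nothing, and ordinary Freyja is the right model.

I'll align each sample, run `freyja variants` to get allele frequencies and depths, and run `freyja demix` with the same barcode file the instructor used. Few sites separate the pair, so I'll confirm that those are covered. Then `freyja boot` will supply the intervals, which are meaningful here because read sampling is the main uncertainty.

Last, I'll check the estimates against her mixing ratios. A large gap would send me looking for swapped files or a wrong reference. Otherwise, the numbers go on the sheet.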